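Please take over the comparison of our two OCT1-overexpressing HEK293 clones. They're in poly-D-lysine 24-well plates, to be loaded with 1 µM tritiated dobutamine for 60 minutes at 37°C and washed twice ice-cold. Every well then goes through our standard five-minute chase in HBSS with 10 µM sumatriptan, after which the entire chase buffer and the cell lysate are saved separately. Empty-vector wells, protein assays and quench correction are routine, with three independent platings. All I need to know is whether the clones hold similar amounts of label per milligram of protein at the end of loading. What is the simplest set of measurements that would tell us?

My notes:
The quantity wanted is label in the cells at the end of loading, but I won't lyse anything until five minutes later. Those minutes matter. Sumatriptan is an OCT1 substrate, so it can exchange with intracellular dobutamine and compete with its reuptake. A clone with more transporter could lose a larger share during the chase, making lysates differ even if both clones started level.

That label only moves into the buffer, though, and the entire buffer is saved. Chase plus lysate therefore recovers what each washed well held, however fast it emptied. I don't need an efflux time course or separate unchased wells. Loss into the two washes is unrecovered, but ice-cold buffer slows transport enough that I expect little of it.

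Dobutamine is a catechol, so an hour at 37°C could bring some oxidation or methylation by COMT. That would matter for a claim about intact drug. I've been asked about label, and tritium in a retained metabolite still counts, so chromatography adds nothing. Likewise, uptake may have plateaued by sixty minutes and hidden a difference in transport rate, but the amount held at sixty minutes is exactly the question.

Could cells lift during the chase, putting their counts in the buffer while their protein goes missing from the lysate? HEK293 cells do detach easily, but five minutes in HBSS on poly-D-lysine is gentle, and nothing suggests these clones behave differently. That doesn't justify another assay.

I'll count the chase buffer and lysate from each well, convert both to quench-corrected dpm, scale for any aliquots taken, and add them. I'll divide that sum by the well's total protein and treat the empty-vector wells identically, to show how much is independent of OCT1. Then I'll report the ratio between clones with its uncertainty, using the three platings as replicates. I'm confident those two counts and the routine protein value answer the question with the protocol unchanged.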